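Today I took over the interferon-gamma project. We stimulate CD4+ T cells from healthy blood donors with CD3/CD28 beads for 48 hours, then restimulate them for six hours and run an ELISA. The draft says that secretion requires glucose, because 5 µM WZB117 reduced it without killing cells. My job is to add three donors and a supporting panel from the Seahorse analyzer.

Before adding donors, I have to know what 5 µM actually inhibits. Survival tells me little about selectivity. WZB117 can cut respiration in activated CD4+ cells at just 1 µM, while a complete glycolytic block takes roughly a hundred times more. Published experience is inconsistent, so I should check our cells.

The plate will start with glutamine and no glucose. After baseline readings, separate wells get vehicle or doses spanning 1 to 100 µM. The following 25 minutes matter most, since there is no glucose import to block. Glucose (1 g/L) and 2-deoxyglucose (4.5 g/L) come afterward.

For respiration, I will divide pre-glucose oxygen consumption by baseline and normalize to time-matched vehicle. For glycolytic inhibition, I will take one minus the drug-to-vehicle ratio of the glucose-induced acidification rise.

A usable dose must suppress glycolysis strongly and leave respiration and viability at control levels, even after six hours in our medium. I expect none will. If so, the draft must describe inhibition of both pathways, and I will test the claim by galactose substitution.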